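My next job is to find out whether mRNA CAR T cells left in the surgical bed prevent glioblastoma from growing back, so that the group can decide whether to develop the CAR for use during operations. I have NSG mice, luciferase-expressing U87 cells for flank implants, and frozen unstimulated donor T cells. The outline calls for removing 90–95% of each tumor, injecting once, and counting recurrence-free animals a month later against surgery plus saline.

Above all, I need to replace the one-month count against saline with an early comparison against same-donor mock cells, using expanded cells in both arms. In this flank model, unexpanded human T cells given locally get rid of most or all remnants without a CAR. Against saline, I could recommend a receptor that does nothing. If I merely added an unexpanded mock arm, I could reject one that works, because hardly any tumors would recur in either group. The responders would also develop graft-versus-host disease, sometimes lethally.

Why would ordinary T cells do this? The cause is unknown. It might be the enormous local excess of T cells over tumor cells, or it might be donor recognition of mismatched HLA on the tumor. My design doesn't depend on the answer, since either way I must measure what the CAR adds.

I will activate and expand the cells for about five days, making mock, irrelevant-CAR and therapeutic CAR preparations, with mRNA going in the day before injection. Roughly half of the control tumors will still disappear, which is why timing matters.

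I will keep the surgery as outlined. Leaving 25–30% behind would not rescue the count, as those tumors grow despite a dose of mock or mRNA CAR cells. After matching residual tumor and randomizing, I will inject on the day of surgery (day 0) and on day 5.

I will take repeated images during days 2–8 and compare log bioluminescence with both controls, which only begin regressing at about day 8. Cells with three tumor-targeting mRNA CARs shrink tumors within that period, though I can't assume ours will be as quick.

Then I will keep imaging, because regrowth is the group's real question, and later scans capture both relapses and slow responses. I will base my recommendation on whether the CAR lowers burden relative to those controls and how long that advantage lasts.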